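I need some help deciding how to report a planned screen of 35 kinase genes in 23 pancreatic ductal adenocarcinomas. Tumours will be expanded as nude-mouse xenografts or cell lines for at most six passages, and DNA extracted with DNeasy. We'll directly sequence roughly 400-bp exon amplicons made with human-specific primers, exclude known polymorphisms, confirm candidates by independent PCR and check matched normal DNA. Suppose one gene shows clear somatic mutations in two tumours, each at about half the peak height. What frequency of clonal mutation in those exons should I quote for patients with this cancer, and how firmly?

The obvious figure is 2 of 23, or about 9%. Independent PCR excludes polymerase errors, matched normal DNA excludes inherited variants, and human-specific primers keep mouse stroma out of the traces.

What could undo it is the mutations having arisen during expansion. However, a half-height peak in essentially pure tumour DNA fits a heterozygous mutation in nearly every cell. A new mutation, or a rare subclone, would have to take over within six passages, and do so for the same gene in two independent tumours. That is unlikely, whereas mutations clonal in the patient would be carried through and readily detected.

The straightforward reading holds, with its precision set by the sample size. Report clonal somatic mutations in the sequenced exons in 2 of 23 tumours (8.7%, exact 95% confidence interval about 1% to 28%). You can be confident that the gene is mutated in a minority of these cancers, while presenting 9% as a rough estimate.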